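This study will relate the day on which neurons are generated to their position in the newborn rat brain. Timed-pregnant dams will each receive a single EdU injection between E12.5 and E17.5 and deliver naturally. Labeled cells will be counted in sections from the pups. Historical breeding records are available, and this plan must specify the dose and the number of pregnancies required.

Dosing will begin at 25 mg/kg, and weak signal will be addressed first through better detection. Higher doses can reduce live births, making historical averages too optimistic, whereas 10 to 25 mg/kg labels neurons clearly with little effect on litters. Late injection will not be assumed to protect embryos.

Expected yield per dam will be m = L × r, where L is the untreated mean and r is the fraction retained, initially set near one. For roughly 95% assurance of N pups, we will enroll the smallest n satisfying n × m − 1.645 × s × √n ≥ N, where s is the standard deviation of litter size. Every injection day will have several independent litters.

Because the dose threshold is uncertain, enrollment will be staged. Initial births will be compared with controls, with lost litters entered as zero. If yield is low and labeling is strong, the dose will move toward 10 mg/kg before dams are added. Normal litter counts will not be interpreted as proof that labeled neurons are healthy.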